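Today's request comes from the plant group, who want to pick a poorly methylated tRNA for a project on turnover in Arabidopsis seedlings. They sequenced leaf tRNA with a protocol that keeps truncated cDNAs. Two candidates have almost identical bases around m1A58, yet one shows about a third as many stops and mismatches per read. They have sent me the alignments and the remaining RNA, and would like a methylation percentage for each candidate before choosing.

Their choice hangs on whether a third of the signal means a third of the methylation, and the alignments cannot tell me. Whenever reverse transcriptase puts T opposite m1A and carries on, that molecule is scored as unmodified. Near-identical neighbours do not ensure that this happens equally often in two RNAs. They could spend months on a well-methylated tRNA that is simply easy to copy.

I can start with a floor for each candidate. Among reads covering position 59, the share ending there is a. Among those covering 58, the mismatched share is m. Together they give s = a + (1 − a)m. Because tRNA is crowded with other modifications, I need a control lacking this methyl group to confirm the assignment and remove background. A methyltransferase knockout would be ideal, but if none is viable I will use demethylase treatment and verify that it worked.

Provided truncated and longer cDNAs are recovered equally, my interim answer is "between s and 100%" for each, with no favourite.

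The deciding measurement has to use the leftover RNA. I will capture each tRNA separately, check its purity, and isolate a fragment around position 58 if it carries m1A elsewhere. After digestion, LC-MS with an isotope-labelled internal standard gives m1A per total adenosine, which I multiply by the adenosine count of the molecule. I should allow about 10% error and, where I split a tRNA, check that its sites add up to the intact total. Short synthetic copies of the loop are no substitute, since their response may differ from that of a whole tRNA.

Finally, s divided by occupancy gives each site's detection probability, good only for that site and protocol. Unequal detection rests on slim evidence from rRNA, so this is also my check on whether it affects these tRNAs.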